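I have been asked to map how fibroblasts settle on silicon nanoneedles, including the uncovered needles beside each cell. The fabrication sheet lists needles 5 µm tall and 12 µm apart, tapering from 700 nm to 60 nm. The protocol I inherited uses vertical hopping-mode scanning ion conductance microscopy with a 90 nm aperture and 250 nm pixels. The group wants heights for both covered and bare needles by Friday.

My first question is whether a bare needle will stop the pipette at all. A tip convolution model would promise wide peaks of full height, but it assumes that every surface brings the current down to the setpoint.

The wall angle is arctan[(700 − 60)/(2 × 5000)], or 3.7° from vertical. Such a wall hardly restricts the current. The apex is also narrower than my aperture and far below my pixel spacing. I could descend beside each needle to the substrate and lose all 5 µm. Smaller pixels would sample more apexes without making the walls more detectable. Covered needles may still appear, probably because the membrane widens them.

I will therefore change the approach.

1. I will tilt the pipette and its hopping axis to θ = 33° above the chip, so that the aperture points more toward the walls. That should also leave room for a water-immersion objective to find cells on the opaque silicon.
2. I will measure noise on a calibration grid at that angle, since it may rise.
3. Hops must exceed H/sin θ, which is 9.2 µm for H = 5 µm. I will allow more over tall cells.
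4. Shadows will extend H/tan θ, or 7.7 µm, so I will rotate the chip to see hidden faces.
5. I expect steps in the raw image. I will correct the slope and rotate into substrate coordinates, where height is w sin θ + u cos θ. Here w points back along the pipette and u is perpendicular and upward.
6. I will compare spacing and shape with electron micrographs. A short bump on a cell could be a broken needle or membrane around an intact needle with an undetected tip.

No critical wall angle is established, and sideways contact remains possible. Before using cells, I will try these settings on a known array and inspect it for damage.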